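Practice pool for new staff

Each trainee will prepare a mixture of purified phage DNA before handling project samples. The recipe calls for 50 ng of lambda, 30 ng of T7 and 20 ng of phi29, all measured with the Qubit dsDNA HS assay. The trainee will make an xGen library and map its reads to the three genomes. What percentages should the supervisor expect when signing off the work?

1. Read the list of genomes before setting targets. Pools containing T4 need an allowance, because its glucosylated, hydroxymethylated DNA gains roughly two to three and a half times its Qubit-based share in single-stranded ligation libraries. Lambda, T7 and phi29 lack that modification, so the ordinary expectation holds here.

2. Measure each stock by Qubit with fresh standards, and divide the required mass by the concentration to find the volume. Qubit pooling works for these genomes, so no NanoDrop-derived factor is needed.

3. Prepare the xGen library by the standard protocol. Ordinary genomes preserve their input proportions with this method, as they do with SSLR.

4. Divide each genome's mapped reads by the total mapped reads. Do not normalize for genome length, because the recipe specifies mass and read share follows mass.

5. Compare the result with 50% lambda, 30% T7 and 20% phi29. A large departure calls for a review of dilutions, pipetting and tube labels. Sign off the trainee when the shares fall within the lab's usual tolerance.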